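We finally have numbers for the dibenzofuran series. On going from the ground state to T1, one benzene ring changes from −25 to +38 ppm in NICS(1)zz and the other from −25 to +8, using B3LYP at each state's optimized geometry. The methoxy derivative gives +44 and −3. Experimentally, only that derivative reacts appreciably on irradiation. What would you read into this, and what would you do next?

My reading is that the triplet is concentrated on one benzene ring, making it Baird antiaromatic, and that methoxy strengthens this localization, leaving the other ring roughly nonaromatic by NICS. Relief of antiaromaticity could drive the reaction, but a 6 ppm increase and one reactive compound don't establish that. Methoxy could also change absorption or triplet yield, or open its own reaction pathway.

I would take these steps in order:

- Plot the spin densities and compare bond lengths to confirm the localization, and see whether the +44 ring carries the methoxy group. Start optimizations with the distortion in each ring, since there may be two triplet minima.
- Repeat both compounds with CAM-B3LYP or ωB97X-D and check wavefunction stability, because localization is sensitive to the functional. Each ring also affects its neighbor's NICS, so check the +8 and −3 against a multicenter index.
- Don't call the +8 ring antiaromatic yet. UB3LYP tends to exaggerate triplet antiaromaticity in small acenes, and might here too. Check with full π-space CASSCF NICS in Dalton if affordable, or with UHF, which usually errs the other way, keeping the same geometry and basis. Modest values straddling zero suggest a nonaromatic ring.
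- Identify the product and compare conversion per absorbed photon. Reaction at the +44 ring would support your interpretation.
- Test for triplet involvement with a diene quencher, allowing for any light it absorbs, or a sensitizer of sufficiently high triplet energy.

If the triplet is responsible, calculate the first reaction barrier for both compounds. A lower methoxy barrier, with antiaromaticity falling along the path, would make a convincing case. If it isn't, turn to S1.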